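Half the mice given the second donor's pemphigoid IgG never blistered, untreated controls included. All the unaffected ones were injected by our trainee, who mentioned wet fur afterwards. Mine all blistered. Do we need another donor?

No, keep this donor. Your mice all blistered, so the IgG is pathogenic, and the wet fur strongly suggests that the trainee's doses leaked out or never went in. With subcutaneous injections, the needle can pass through both sides of the skin tent or be withdrawn too quickly. Intraperitoneal doses can leak from a shallow insertion.

To confirm it, measure human IgG by ELISA in serum from both sets of mice, using samples from comparable times after dosing. Low or absent levels in the unaffected animals would settle it. If you only have frozen skin, stain for linear human IgG and mouse C3 along the basement membrane. Should serum levels match yours, check whether the trainee used a different aliquot or injection site, and compare the leftovers on salt-split skin. I'd only look for another donor if properly delivered IgG also starts failing.

Don't count any of the trainee's blister-free treated mice as protected, since their controls failed too. Exclude animals by a delivery criterion applied equally to all groups, or set aside everything the trainee injected, and report that you did. Your own mice remain usable if they cover both treatment and control groups, though you may need a repeat for numbers.

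Before that repeat, watch the trainee inject dyed saline into cadavers and open them to see where it went. A fresh 27 to 30 gauge needle on a fixed-needle or Luer-lock syringe prevents leaks at the hub. Have them inject slowly, wait five to ten seconds before withdrawing, and gently pinch a subcutaneous site closed. Aim for about 10 mL/kg or less, concentrating the IgG or splitting the dose if your protocol allows.

Next time, balance each person's injections across groups, blot every site with dry tissue, and record leaks immediately. A small bleed at 24 hours will reveal missed doses before you spend more donor IgG on those animals.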